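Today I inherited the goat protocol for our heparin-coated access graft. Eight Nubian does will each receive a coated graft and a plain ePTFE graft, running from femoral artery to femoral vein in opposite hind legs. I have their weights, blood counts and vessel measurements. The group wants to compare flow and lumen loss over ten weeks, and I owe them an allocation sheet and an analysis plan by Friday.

Two shunts in one goat make me ask what the receiving veins drain. With carotid-to-jugular grafts on both sides, either material can narrow the jugulars in about four weeks, and the animal can be lost to brain edema. In that model I would place one graft and spare the other vein. Support for that warning is modest and labs report different outcomes, so I would check it by scanning both jugulars in any neck study.

Our grafts empty into the femoral veins, however. Both jugulars remain untouched, and the head keeps its normal drainage. That hazard gives me no reason to abandon pairing or request extra does.

I will go ahead with the protocol as written. A random draw will put the coated graft on the left in four does and on the right in the other four. We will do the usual limb checks and duplex scans, including the venous anastomoses. I will analyze within-animal differences in flow and lumen loss, and account for all sixteen grafts in the report.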